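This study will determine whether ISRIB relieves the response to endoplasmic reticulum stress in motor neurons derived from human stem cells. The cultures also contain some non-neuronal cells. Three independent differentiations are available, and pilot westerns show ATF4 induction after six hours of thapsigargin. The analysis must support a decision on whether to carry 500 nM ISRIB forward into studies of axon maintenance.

Neuronal protein synthesis will be the primary outcome, with ATF4 analyzed separately. In rat cortical neurons given 100 nM thapsigargin, 500 nM ISRIB can partly restore translation yet barely lower ATF4, so an ATF4 criterion could reject an active drug. Evidence is limited and varies between laboratories, and we will establish both responses afresh across a thapsigargin titration.

The arms will be vehicle, thapsigargin, thapsigargin plus ISRIB, and thapsigargin plus 2 µM GSK2606414. This PERK inhibitor tests whether ATF4 is suppressible and will not be treated as equivalent to ISRIB. Parallel HEK293 cells, where ISRIB blocks ATF4, will verify the stock.

At five hours, cultures will receive 50 µM homopropargylglycine for 30 minutes in methionine-free medium, followed by click detection, with cycloheximide defining background. Background-subtracted nuclear ATF4 will be scored at 6 and 24 hours, separately in MAP2-positive and MAP2-negative cells, because non-neuronal responses can lower a lysate signal.

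For each outcome and differentiation, reversal will equal (stressor − stressor with drug)/(stressor − vehicle). Reproducible recovery of translation will justify proceeding even if ATF4 persists.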